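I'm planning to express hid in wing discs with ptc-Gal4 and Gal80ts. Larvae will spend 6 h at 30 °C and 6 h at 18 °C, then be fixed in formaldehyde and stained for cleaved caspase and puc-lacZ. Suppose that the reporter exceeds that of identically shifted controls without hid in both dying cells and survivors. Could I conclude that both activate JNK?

Whenever a readout comes from dying cells, I ask whether they can still display it, because advanced damage can erase a signal and distort the map. That requires sampling after the damage has run far enough. With puc-lacZ, a 16 h hid pulse plus recovery leaves dying cells depleted, probably by apoptosis itself, so that only survivors appear to respond.

Your pulse, though, lasts just 6 h. Little reporter would be visible at its end, but your 6 h recovery lets it accumulate, and on that schedule dying cells still show it. Go ahead as planned, and read a rise over controls in both populations as JNK activation in both.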